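A spectroscopist would naturally assume that fungal walls soak up small molecules. Yet a dissolved radical, added to boost magnetic resonance signals, can do nothing for the walls until the fungus is ground in it, probably because their polymers are so tightly packed. Immersion does not guarantee contact.

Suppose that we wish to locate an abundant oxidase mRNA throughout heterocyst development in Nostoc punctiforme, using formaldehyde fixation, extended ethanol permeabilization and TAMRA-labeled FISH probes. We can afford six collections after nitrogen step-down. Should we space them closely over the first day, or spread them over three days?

Here, too, a reagent must cross dense material, and will underreport anything that it fails to touch. The probe stands in for the radical, and the heterocyst envelope for the fungal wall. A series ending just as that envelope closes could suggest that mature cells lack the message or are permanently unreadable.

Grinding would destroy the positions we want, but waiting may serve. Anabaena heterocysts label until about 20 hours, are blank at 24 and label again at 48, probably because the envelope loosens as it ages. Whether Nostoc does likewise needs testing.

Choose the longer series, for example 12, 20, 24, 36, 48 and 72 hours, and finish it even if one sample is blank. Include a ribosomal RNA probe, which should also fail wherever entry is blocked. Late positives need not be fresh proheterocysts, so classify them by pigment fluorescence and envelope thickness before viewing the probe channel.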